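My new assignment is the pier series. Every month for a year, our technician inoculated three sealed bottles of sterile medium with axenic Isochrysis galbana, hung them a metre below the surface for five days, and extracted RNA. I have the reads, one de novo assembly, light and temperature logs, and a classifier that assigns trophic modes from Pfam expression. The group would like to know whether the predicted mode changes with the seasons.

The bottles were sealed and held one axenic strain, so the sea supplied only light and temperature. The transcripts already belong to Isochrysis.

Had these been filters of open pier water, I would have needed a reference database to sort out this species. Its gaps could then pass for unexpressed genes and create or hide a seasonal switch, and I would bin again with a second database. Here nothing needs sorting. Filtering through EukProt or PhyloDB would just discard real transcripts, so I'll use the whole assembly in the ordinary way.

1. I'll run routine read quality checks, quantify each bottle against the assembly in transcripts per million, predict proteins and annotate their Pfam domains.
2. I'll sum expression by Pfam for each bottle and apply the model's completeness rule, such as more than 800 expressed Pfams. Bottles that fail will be listed as having insufficient data.
3. I'll reduce the profiles to the model's selected features, put zeros where any are missing, transform them with the scaler fitted during training, and classify.
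4. I'll take each month's majority call and plot it with the light and temperature logs, showing individual bottles so that split months are visible.
5. To interpret the calls, I'll total expression by KEGG pathway and follow photosynthesis and carbon fixation alongside digestion, fatty acid degradation and autophagy. A winter rise in catabolism could simply reflect cells using stored lipid, since phototrophs have these pathways too.

If the calls change across the year and fit the pathways and the alga's known biology, I'll report a predicted seasonal shift. If they stay constant, I'll report that. Either way, the result describes this strain in bottles without prey, and any claim about ingestion would need a feeding experiment. I can start quantifying this afternoon.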